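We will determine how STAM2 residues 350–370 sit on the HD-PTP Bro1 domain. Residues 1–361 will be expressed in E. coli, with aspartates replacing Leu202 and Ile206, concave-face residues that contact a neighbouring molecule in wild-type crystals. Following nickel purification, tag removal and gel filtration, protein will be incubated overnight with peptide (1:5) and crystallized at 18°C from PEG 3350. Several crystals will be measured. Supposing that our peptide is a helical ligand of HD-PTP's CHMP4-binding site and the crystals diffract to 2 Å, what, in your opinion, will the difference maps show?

The natural expectation is a stretch of positive Fo–Fc density on the concave face of the Bro1 domain, shaped like an amphipathic helix and detailed enough at 2 Å to assign the STAM2 side chains.

That depends on the mutations leaving the binding site intact. Substitutions at a distant lattice contact would usually be harmless, but Leu202 and Ile206 form part of the hydrophobic CHMP4-binding patch itself. L202D/I206D is the equivalent of the substitutions used to abolish CHMP4 binding in ALIX. The domain will probably fold and behave normally on gel filtration, yet the peptide would have to pack its hydrophobic face against two carboxylates. That should weaken binding by orders of magnitude, which a fivefold excess is unlikely to overcome. Longer incubation will not help, and every crystal will share the defect.

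Restore both residues and confirm peptide binding by calorimetry or fluorescence polarisation, keeping the double mutant as a negative control. If wild-type packing blocks the groove, screen the preformed complex for a new crystal form, or mutate the neighbouring molecule's side of the contact, provided it lies outside the site.

With the present construct, I expect an empty groove, with ordered water or buffer components and no interpretable peptide helix. That absence would say nothing against STAM2 binding there in the wild-type protein.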